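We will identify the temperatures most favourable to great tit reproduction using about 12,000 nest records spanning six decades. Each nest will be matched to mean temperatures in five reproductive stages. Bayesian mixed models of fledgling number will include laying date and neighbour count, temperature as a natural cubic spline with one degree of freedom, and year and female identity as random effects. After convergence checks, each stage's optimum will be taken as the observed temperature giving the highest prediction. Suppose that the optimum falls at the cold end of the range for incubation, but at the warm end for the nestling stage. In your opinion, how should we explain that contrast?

Reading an optimum from the highest prediction is a method suited to thermal performance curves, which rise, peak and fall. It relies on the fitted function being able to turn over within the observed range. A natural cubic spline with one degree of freedom cannot do so, because it has no interior knots and reduces to a straight line. A log link would bend the predictions on the fledgling scale, but they would still only rise or only fall.

The highest prediction must therefore lie at the coldest observation whenever the slope is negative, and at the warmest whenever it is positive. This holds even if the slope is negligible, or if the true response has a pronounced peak in the middle. Two stages with the same intermediate optimum could be assigned opposite extremes simply because their observations fall differently around it. Neither 12,000 records nor good convergence would expose the problem, since the model would be fitting its straight line correctly.

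It is tempting to propose that warmth harms incubation while helping chicks through lower heating costs or better foraging. Such mechanisms might contribute to the slopes, but the endpoint locations say nothing about how strong those slopes are, or whether either is distinguishable from zero.

The contrast should therefore be explained as a negative fitted slope for incubation and a positive one for the nestling stage, conditional on the covariates, which the procedure has automatically turned into extreme optima. It does not show that the stages have opposite thermal preferences. The slopes can be reported with their credible intervals, but locating optima requires refitting with roughly three to five degrees of freedom, or a quadratic, and finding the maximum in each posterior draw. An optimum is supported only if predictions decline on both sides. If a flexible curve still peaks at a boundary, no optimum has been located within the observed range.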